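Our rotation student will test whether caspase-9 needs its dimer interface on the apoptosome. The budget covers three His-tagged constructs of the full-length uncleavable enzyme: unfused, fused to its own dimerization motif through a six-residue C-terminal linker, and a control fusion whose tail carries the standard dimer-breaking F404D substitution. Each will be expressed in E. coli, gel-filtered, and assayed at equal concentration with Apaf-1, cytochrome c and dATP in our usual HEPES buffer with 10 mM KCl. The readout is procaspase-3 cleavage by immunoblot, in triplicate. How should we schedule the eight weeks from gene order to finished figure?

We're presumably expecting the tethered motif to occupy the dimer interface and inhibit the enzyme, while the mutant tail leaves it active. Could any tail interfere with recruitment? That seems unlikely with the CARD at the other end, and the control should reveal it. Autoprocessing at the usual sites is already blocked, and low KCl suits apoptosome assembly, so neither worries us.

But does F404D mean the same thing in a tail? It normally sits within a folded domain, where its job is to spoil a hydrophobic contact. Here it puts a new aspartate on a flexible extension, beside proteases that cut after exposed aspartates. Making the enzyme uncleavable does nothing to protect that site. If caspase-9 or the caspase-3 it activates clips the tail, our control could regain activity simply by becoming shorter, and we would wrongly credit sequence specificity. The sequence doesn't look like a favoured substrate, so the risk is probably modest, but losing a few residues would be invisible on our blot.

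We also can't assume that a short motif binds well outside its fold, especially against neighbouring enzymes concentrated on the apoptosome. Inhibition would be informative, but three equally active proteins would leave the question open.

We should also ask the opposite question: if the motif does bind, will one substitution stop it? In a mutant homodimer both partners are damaged, whereas our tail faces an intact site and is tethered beside it, perhaps at millimolar concentration. Even a much weakened motif might keep that site covered. Both fusions would then inhibit, and we could mistake a specific block for a fusion artifact. We can't know that this will happen, but our only control shouldn't depend on it.

So we'll order a scrambled motif in place of F404D, keeping the linker and composition while moving the contact residues out of register. That also avoids the new aspartate. Weeks one and two cover synthesis, and three and four cover purification. In week five we'll find an unsaturated time point and check that the scramble matches unfused enzyme on apoptosomes in our buffer. Triplicates fill weeks six and seven, leaving eight for the figure. We'll call the block specific only if the native tail alone inhibits.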